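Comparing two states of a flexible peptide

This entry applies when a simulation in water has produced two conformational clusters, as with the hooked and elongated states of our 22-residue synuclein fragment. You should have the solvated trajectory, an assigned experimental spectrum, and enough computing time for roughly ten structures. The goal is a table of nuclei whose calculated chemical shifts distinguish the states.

1. Select each state's representative frame and its four closest matches within about 2 Å RMSD, so that each set describes one conformation.
2. Relax the peptide with PM7 while its first water shell stays frozen. The shell preserves the conformation.
3. **Delete every water before calculating shifts.** This step matters most. Keeping the shell looks realistic and improves absolute amide proton values, but its arrangement changes from frame to frame. With only five frames, expect that noise to hide most distinguishing nuclei. A constant offset from omitting water cancels between states.
4. Run UCBShift-X, SPARTA+ and PPM first. They cover fewer nuclei than DFT, but are fast and tend to discriminate at least as well.
5. Obtain GIAO shieldings using ωB97X-D3/cc-pVDZ with COSMO (ε = 78.4), since vacuum jobs sometimes fail to converge. To reduce cost, calculate each residue in a capped fragment including all residues within 4 Å.
6. Apply δ = σ(reference) − σ + δ(reference) to put the results on the shift scale.
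7. Tabulate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], with s the standard deviation within each state. Do this for every nucleus, because atom type does not identify useful ones.
8. Flag S above 3.29, which means under 10% overlap for equally wide Gaussians. Three standard errors is much looser, at S ≈ 1.9. A short list is normal.
9. Record the numerator and denominator, so that small differences can be told from large scatter. Prefer nuclei flagged by several methods.
10. Mark amides that replace a water hydrogen bond with an internal one, as their continuum error may differ between states.
11. Consult the experimental spectrum only for systematic offsets, because it averages over all conformations.
12. Repeat a few residues with waters retained and compare standard deviations. Support for this procedure is limited, results from other labs are mixed, and better separation need not mean greater accuracy.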